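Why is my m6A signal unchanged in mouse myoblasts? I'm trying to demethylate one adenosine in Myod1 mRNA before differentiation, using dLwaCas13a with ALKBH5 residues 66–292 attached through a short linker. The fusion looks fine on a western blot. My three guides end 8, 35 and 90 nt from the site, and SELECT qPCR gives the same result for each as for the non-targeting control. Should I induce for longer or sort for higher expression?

Move the guides first, so that they cover the adenosine. Leaving it exposed seems sensible because ALKBH5 prefers single-stranded RNA, but this fusion can fail from only 3 nt away. Offsets from other Cas13 editors don't transfer. Number your adenosine 0, check that the 28-nt window from −14 to +13 is unique, and use its reverse complement as the spacer. Try one or two shifted windows that still contain the site, and keep whichever raises normalised SELECT product most. The boundary is thinly tested, so retain an old guide as a likely negative control.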